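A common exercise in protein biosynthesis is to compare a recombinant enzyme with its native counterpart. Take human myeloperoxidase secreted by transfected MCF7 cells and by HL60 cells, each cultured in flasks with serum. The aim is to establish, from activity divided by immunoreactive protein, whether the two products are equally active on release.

Untreated flasks can make unequal damage look like unequal enzymes. Hydrogen peroxide permanently inactivates secreted myeloperoxidase despite serum, to an extent that depends on the line, and the inactive protein still registers as antigen. Catalase during growth prevents this, as established for HL60 and seen in routine work with MCF7. Culture both with it for 48 hours, trying 0.5 µM first and renewing the medium daily. Add 50 nM at collection, which alone would come too late. Then immunocapture the myeloperoxidase, wash off the peroxide-consuming catalase, and measure activity with TMB.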